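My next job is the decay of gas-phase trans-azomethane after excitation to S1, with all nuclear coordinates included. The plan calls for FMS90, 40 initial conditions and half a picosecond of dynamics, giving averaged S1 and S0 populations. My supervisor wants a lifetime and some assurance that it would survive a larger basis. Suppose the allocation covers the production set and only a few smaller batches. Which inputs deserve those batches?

The batches should go to csthresh. Azomethane populations converge as this coupling threshold comes down, and a poor choice can move them more than omax does.

It would be easy to spend everything on raising omax, since it looks like a simple cap on redundancy. However, it is also the minimum overlap a child must have with its parent when spawned. The cap applies later, against existing functions after back-propagation. A higher value therefore eases one test while stiffening the other, and gives me no assurance about a larger basis. In the two-dimensional butatriene cation model, 0.9 and 0.1 both delay transfer. Their effect in full dimensionality is unsettled, and I have no need to use them.

Near 0.6, trans-azomethane populations are insensitive to omax, so I can skip fine-tuning. I'll fix it there, put poptospawn at 0.01, and repeat one subset of initial conditions at decreasing csthresh. When the populations stop moving, I'll use that threshold for all 40 and show my supervisor the overlaid curves.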